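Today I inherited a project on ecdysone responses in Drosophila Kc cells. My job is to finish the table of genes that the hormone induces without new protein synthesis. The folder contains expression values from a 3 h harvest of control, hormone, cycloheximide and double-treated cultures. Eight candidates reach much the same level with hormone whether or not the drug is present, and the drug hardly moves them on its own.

Matching endpoints don't tell me how these RNAs got there. Without translation, some could have started weakly and then kept accumulating, even with that flat drug-only control. I don't know whether fly cells do this, so I need to look. I'll locate each gene's first rise, repeat the four treatments then and later, and compute 1 − (double − control)/(hormone − control) on linear values. Staying under 20% earns an immediate early call, whereas 20–80% at the start suggests second phase despite recovery. Meanwhile, all eight entries will read "resistant at 3 h, class unresolved."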